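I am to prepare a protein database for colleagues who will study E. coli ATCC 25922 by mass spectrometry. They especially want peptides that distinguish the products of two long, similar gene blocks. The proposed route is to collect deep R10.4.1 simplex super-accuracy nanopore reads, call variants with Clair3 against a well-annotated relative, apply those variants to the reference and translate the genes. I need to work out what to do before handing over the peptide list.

A consensus genome arises by aligning reads, calling differences and editing those differences into the reference. Wherever there is no call, the reference base stays by default. In this strain, Clair3 misses dozens of true SNPs in a long repeat pair that differs densely from the reference, probably because reads settle on the wrong copy and dilute the true allele. Any missed SNP that changes an amino acid could have my colleagues searching for a peptide the cells never make. I therefore need evidence for each block's sequence before translating it.

1. I'll find the repeat boundaries with `nucmer --maxmatch --nosimplify -p self ref.fa ref.fa`, followed by `show-coords -rTH -I 60 self.delta`, and drop matches of a region to itself.

2. In the existing alignment, I'll count bases across each block and in single-copy sequence close by. Mixtures above that background mark suspect sites. Good depth and a few convincing calls won't clear a block, since both occur where SNPs are missed.

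3. I'll remove unmapped, secondary and supplementary records with `samtools view -F 0x904`, keep the alignments that reach well into unique flanks, and recount. This matters most, because the flank ties each read to one block.

4. I'll keep the reference sequence for a block only if ample anchored reads cover it from end to end and match as evenly as the single-copy reads do.

5. If those reads support a different base, remain mixed or are too few, I'll call the data with Medaka, using our basecaller's model. Medaka recovers the lost variants in the known pair. I can also take a block's sequence from an assembly that crosses it and both flanks.

6. I'll use the ordinary Clair3 calls for single-copy genes, including highly variable ones.

If either block is still unsettled, I'll label its proteins unresolved and withhold the distinguishing peptides. If both are settled, I'll translate them, digest them in silico and send the peptides unique to each.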